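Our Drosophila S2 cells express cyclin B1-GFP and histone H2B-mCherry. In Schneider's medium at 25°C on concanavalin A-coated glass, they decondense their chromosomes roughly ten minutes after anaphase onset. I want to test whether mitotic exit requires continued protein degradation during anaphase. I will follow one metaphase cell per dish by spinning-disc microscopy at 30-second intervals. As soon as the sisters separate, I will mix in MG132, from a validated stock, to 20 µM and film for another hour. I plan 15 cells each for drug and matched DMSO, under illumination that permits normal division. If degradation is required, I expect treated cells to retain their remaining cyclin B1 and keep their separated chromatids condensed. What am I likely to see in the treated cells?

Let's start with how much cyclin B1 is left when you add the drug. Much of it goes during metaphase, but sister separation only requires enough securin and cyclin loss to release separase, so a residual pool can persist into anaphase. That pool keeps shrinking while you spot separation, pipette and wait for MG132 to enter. So how long is that wait in S2 cells? Your whole window is ten minutes, and knowing that the stock works says nothing about how quickly it works in this line. If it takes longer, the cyclin will be gone before anything protects it, and you'll see normal exit whether or not your hypothesis is right.

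I can get that far by reasoning, but the actual delay is something that had to be measured. S2 cells respond slowly, perhaps because they take the drug up poorly, and generally need it about half an hour to an hour before anaphase. The evidence for those exact limits is thin, but addition at separation falls well outside them.

So I expect your treated cells to look much like the DMSO ones, with cyclin B1-GFP fading and chromosomes decondensing on schedule. Overlay the GFP curves from your first couple of dishes. If they match, the proteasome was still working, and you can't conclude that exit does without it.

Since you can't predict separation that far ahead, I'd mark a large set of metaphase cells, add 20 µM MG132 to the dish and image them all for at least two hours. Some will stick in metaphase, but those entering anaphase 30 to 60 minutes after dosing are the ones to score.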